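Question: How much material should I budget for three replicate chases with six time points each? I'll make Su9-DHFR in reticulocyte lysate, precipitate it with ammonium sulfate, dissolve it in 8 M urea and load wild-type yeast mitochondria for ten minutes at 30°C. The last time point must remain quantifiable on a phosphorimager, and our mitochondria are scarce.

Best answer: Your budget depends on the yield after a step that treats everything in the tube. Such steps can sever weak contacts, making good material perform badly. Structural biologists meet this when a cross-linked complex that is whole in solution splits on a native gel, possibly at a weakened interface, and they discard a usable batch.

In your case, the contacts at risk join the presequence to targeting factors in the lysate. Without them, every chase would start low, and you'd spend scarce mitochondria compensating for the preparation.

Su9 is a strong presequence, and its DHFR fusion imports less well after precipitation and urea. Factor loss is the probable explanation, though it isn't established. Drop that step, and add undiluted lysate last to prewarmed, energised mitochondria, mixing immediately. Eighteen samples at 50 µg need 900 µg, plus controls and a pilot. In that pilot, titrate untreated lysate upward from 1% by volume until import plateaus, check the final time point, and order lysate accordingly.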